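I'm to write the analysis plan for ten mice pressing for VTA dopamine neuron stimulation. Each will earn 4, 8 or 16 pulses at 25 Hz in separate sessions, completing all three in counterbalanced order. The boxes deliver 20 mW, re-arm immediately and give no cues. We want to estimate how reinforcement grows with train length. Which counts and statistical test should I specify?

Uneven opsin expression is the obvious worry, but every mouse serves as its own control. I'm more concerned that nothing restrains the response except its own top speed. Once an output tops out, it stops reporting what lies beneath. Ageing mouse ears can emit almost normal sounds despite extensive hair cell loss, possibly because the remaining cells suffice.

My press counts could be just as uninformative. If four pulses already drive near-maximal pressing, any model will give too flat a slope.

So the analysis needs a second factor, because a 1 s lockout from train offset can separate trains that immediate re-arming leaves together. Results are mixed across labs, with 3 s suppressing some mice while rats can sustain 20 s intervals. I'll request a pilot, including ratios of 5–10, which can distinguish frequencies in rats but might stop our mice. Provisionally, sessions will have ten-minute blocks at lockouts of 0, 1, 3, 10 and 0 s, the last checking fatigue. I'll square-root the presses from each block's final five minutes and test the within-subject interaction of train length and lockout.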